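Chromosome spreads are meant to tell a plant geneticist whether a second mutation restores DNA repair. In the first division of meiosis, chromosomes may look whole, only to fragment in the second. Broken pieces are probably held against their sister copies until these separate, so early scoring exaggerates repair.

A nerve membrane stain is meant to reveal decline in ageing flies. Yet in mutants that fly poorly, branches often keep their length or grow while their synapses deteriorate. The stain outlines the nerve whether or not its connections are intact.

In both cases, a convincing shape is credited with a soundness that nobody has tested.

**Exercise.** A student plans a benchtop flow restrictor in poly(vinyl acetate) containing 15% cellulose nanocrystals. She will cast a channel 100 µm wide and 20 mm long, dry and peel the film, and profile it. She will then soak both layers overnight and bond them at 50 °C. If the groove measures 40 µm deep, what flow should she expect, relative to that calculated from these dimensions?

**Solution.** The calculation borrows a shape recorded before the structure is stressed, and so assumes that it survives. The dry groove corresponds to the seemingly whole chromosome, sealing to the second division, and flow to the working synapse. She should expect less flow than calculated. Unlike the nerve, however, the groove actually loses its shape, so looking again later will expose the problem.

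The amount is a fact about this composite. Cast channels keep about 25–50% of their depth, here 10–20 µm. Even halving the depth raises predicted resistance roughly sevenfold, though the formula is only approximate for deformed channels.

To preserve the shape, she should press the dry film on its mold at 90 °C for one hour before demolding, and press the cover on its slab. She should then calculate flow from the height in a bonded cross-section.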